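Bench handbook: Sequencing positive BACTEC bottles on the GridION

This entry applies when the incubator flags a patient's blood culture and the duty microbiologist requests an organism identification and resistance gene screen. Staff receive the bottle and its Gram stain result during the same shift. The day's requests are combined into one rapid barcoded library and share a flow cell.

1. Extract 1–1.5 mL of untreated broth with QIAamp BiOstic Bacteremia, which removes inhibitors. Microbial DNA usually predominates already, so host depletion offers only about 1.6-fold more data while risking pore-killing impurities.
2. Clean with 1.8× AMPure XP beads when A260/230 is under 2.2 or A260/280 is under 1.8. Withhold extracts that remain impure, because they endanger every sample.
3. Sequence 200 ng per barcode and delete human reads afterwards, which cannot harm pores.
4. Log human fraction and pore survival, because this guidance comes from other equipment.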